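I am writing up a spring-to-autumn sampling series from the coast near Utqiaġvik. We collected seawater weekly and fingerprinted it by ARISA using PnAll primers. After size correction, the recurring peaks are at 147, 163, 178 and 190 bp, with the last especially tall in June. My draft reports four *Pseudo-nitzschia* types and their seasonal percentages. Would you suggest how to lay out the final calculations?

Your peaks support two confirmed species, *P. obtusa* (147 bp) and *P. arctica* (178 bp). Treat 190 bp as *Fragilariopsis oceanica*, which these supposedly genus-specific primers also amplify. Keeping it would inflate richness and depress both species' percentages, especially in June. The 163 bp fragment could also come from another genus.

Report overall richness as two, with an upper estimate of three. Each week, divide the 147 and 178 bp heights by their combined height. List the other two peaks individually as percentages of all signal, and sequence the recurring products, starting with 163 bp.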